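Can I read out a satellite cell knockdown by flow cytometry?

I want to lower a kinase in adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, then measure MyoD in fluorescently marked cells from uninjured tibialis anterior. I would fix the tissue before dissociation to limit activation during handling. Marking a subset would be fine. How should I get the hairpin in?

Try tail-vein RCASBP(A) with shRNA and mCherry after tamoxifen. Don't reject it for preferring dividing cells, since it labels a scorable number of TVA-expressing satellite cells in that muscle, though possibly not while they're quiescent. Labs report uneven results, so pilot control virus in TVA-positive and TVA-negative animals, giving EdU continuously until several days after dosing. At three weeks, gate on mCherry and Pax7. Proceed if you recover enough events, they require TVA and most lack EdU. If not, choose a vector that infects nondividing cells.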